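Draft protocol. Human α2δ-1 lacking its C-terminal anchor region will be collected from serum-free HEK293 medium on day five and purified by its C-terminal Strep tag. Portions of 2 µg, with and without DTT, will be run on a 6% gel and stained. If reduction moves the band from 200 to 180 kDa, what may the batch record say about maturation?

Comments. The draft treats a difference between apparent sizes as a piece of protein. Migration depends on more than mass, so a gap can match a subunit that never left. Assigning this gap to δ could get a batch of precursor recorded as mature.

This secreted construct shows just such a drop when mostly uncleaved, for unknown reasons. From the stain alone, record both sizes and "processing not established; probably mostly uncleaved". To say more:

1. Blot reduced and unreduced samples for the Strep tag. Its presence in the reduced main band indicates uncleaved protein.
2. Use a gradient gel that retains released, tagged δ, near 25 kDa.
3. Compare intact masses by MALDI-TOF with and without reduction (10 mM DTT, overnight, 4 °C, then desalt). Cleavage predicts a loss of about 11 kDa plus glycans.
4. If blot and masses conflict, repeat the reduction under denaturing conditions.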